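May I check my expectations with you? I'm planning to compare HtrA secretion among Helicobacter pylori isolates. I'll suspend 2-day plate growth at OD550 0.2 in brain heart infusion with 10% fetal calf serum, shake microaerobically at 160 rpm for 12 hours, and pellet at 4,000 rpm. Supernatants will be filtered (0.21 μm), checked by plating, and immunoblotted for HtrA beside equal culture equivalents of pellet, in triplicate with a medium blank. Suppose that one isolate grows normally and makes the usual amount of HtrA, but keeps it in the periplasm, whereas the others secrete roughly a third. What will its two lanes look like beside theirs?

Periplasmic HtrA stays inside the outer membrane, so it spins down with the cells, while released HtrA passes through the filter. With equal culture equivalents loaded, the two lanes show how the total is divided.

Could lysis fake secretion? H. pylori does autolyse, and plating the filtrate wouldn't reveal that. But to match the others, this isolate would have to spill roughly a third of its HtrA. Extensive lysis is mainly a feature of ageing cultures, whereas yours is growing normally at 12 hours and gets only a gentle spin. A few percent of broken cells would give just a faint band.

So expect its supernatant lane to be blank or faint at about 50 kDa, beside clear bands from the secretors. Its pellet lane should be strong, roughly 1.5 times theirs, because it retains nearly everything while they retain two thirds. That modest pellet difference may be hard to see by eye, but the supernatant contrast should be obvious, with similar totals across each pair of lanes.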